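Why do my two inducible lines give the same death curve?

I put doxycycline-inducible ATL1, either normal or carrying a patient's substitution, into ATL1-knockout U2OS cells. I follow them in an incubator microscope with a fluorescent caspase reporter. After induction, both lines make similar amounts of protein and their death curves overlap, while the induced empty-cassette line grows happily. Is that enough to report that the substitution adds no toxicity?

Comparing matched expression in a knockout is the standard approach, but it overlooks paralogs that do the same job. Your cells may have plenty of ATL2 or ATL3. Normal ATL1 on top of those could be toxic through excess activity, making a harmful variant look no worse.

Measure both and target whichever is abundant. Give all three lines control or paralog siRNA, induce a day later, and image as before. Choose a depletion that the empty-cassette line tolerates, and blot at the endpoint for knockdown and equal ATL1 expression.

At a preselected time, divide each caspase-positive fraction by that of the empty-cassette line given the same siRNA. Across independent runs, test the construct-by-siRNA interaction, which asks whether depletion changes the gap between your two proteins.

Look for the normal curve dropping to baseline while the variant curve stays high. That supports a toxic gain of function. If neither drops, check depletion and titrate doxycycline. This masking has little evidence behind it and may not apply to atlastins, so verify any separation with another siRNA.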